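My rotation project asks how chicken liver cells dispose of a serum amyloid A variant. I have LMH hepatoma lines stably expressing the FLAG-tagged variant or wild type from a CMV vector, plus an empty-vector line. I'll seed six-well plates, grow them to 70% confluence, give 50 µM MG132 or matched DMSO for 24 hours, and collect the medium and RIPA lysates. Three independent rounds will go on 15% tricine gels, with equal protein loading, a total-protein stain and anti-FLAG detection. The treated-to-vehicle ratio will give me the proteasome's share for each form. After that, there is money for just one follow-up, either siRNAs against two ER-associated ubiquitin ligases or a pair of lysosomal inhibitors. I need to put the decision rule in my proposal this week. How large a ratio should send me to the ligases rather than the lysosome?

The ratio only measures the proteasome's share if the drug blocks that route alone while synthesis and secretion stay constant. That is roughly defensible for a short, low-dose treatment of a cytosolic protein. I have a secreted protein and 50 µM MG132 for a whole day.

At that dose, MG132 is likely to inhibit lysosomal cathepsins and calpains too, so either of my candidate routes could produce a large ratio. Prolonged proteasome inhibition can also raise CMV-driven expression, increasing the band without any change in disposal. Conversely, ER stress, reduced translation and cell death could shrink it. I can't predict which effect will dominate, but I'm fairly confident that no threshold would separate ligases from lysosome.

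My controls don't rescue this. The empty vector establishes band identity, and the total-protein stain corrects loading, but neither reports synthesis. Wild type shares the promoter, yet comparing against it still wouldn't tell me which protease was blocked. Collecting medium helps account for secretion, although dying cells would leak into it. Tricine gels suit a protein this small, so detection worries me less. Three rounds would simply reproduce the ambiguity.

I'll replace the long treatment with a cycloheximide chase at zero, one, two and four hours, starting in fresh medium, and swap MG132 for about 100 nM bortezomib, added an hour beforehand, which should largely spare cathepsins. I'll sum lysate and medium as fractions of each well, relative to each arm's starting signal, so that secretion isn't counted as degradation. My proposal will say that I choose the ligases if bortezomib prevents at least half of the variant's loss in all three rounds, a practical cutoff rather than a biological boundary. Clear loss with little rescue sends me provisionally to the lysosomal inhibitors, while no measurable loss justifies neither purchase yet.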